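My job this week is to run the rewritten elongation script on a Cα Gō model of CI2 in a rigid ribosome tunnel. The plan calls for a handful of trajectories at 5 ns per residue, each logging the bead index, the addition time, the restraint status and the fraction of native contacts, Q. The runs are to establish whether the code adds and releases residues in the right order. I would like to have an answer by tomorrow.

I should go ahead at 5 ns per residue, as planned.

That speed does give me a moment's pause. When a Gō chain grows too quickly in a rigid tunnel, Q comes out artificially high during synthesis. For CI2 under Brownian dynamics in a purely repulsive ribosome, excess contacts are already expected at around 10 ns per residue. If I were asking when the protein folds, I would use 100 ns, and for a different setup I would check against a tenfold longer interval.

But these runs ask only about the order of events in the code. Bead 31 either follows bead 30 or it doesn't, and release either follows the last addition or it doesn't. An inflated Q cannot change either answer. Growing twenty times more slowly would just make me wait longer for the same bookkeeping.

Here is what I need to do.

1. I'll write out the expected order of events first, from the N-terminal residue through residue 64 to release, so that I have something independent to compare with.
2. I'll launch the short runs with every addition and restraint change logged.
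3. I'll confirm that each residue appears exactly once and in order, bonded to its predecessor.
4. I'll confirm that the restraint passes to each new residue and comes off the previous one.
5. I'll check that the final release happens once, after residue 64 is in place, and leaves nothing tethered.
6. I'll fix any mismatch and rerun at the same speed.

I'll label the output as a software test, so that nobody later reads its Q column as evidence of folding. No slower comparison is needed for this job. I'll run at 5 ns and approve the script once its event log matches my list.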